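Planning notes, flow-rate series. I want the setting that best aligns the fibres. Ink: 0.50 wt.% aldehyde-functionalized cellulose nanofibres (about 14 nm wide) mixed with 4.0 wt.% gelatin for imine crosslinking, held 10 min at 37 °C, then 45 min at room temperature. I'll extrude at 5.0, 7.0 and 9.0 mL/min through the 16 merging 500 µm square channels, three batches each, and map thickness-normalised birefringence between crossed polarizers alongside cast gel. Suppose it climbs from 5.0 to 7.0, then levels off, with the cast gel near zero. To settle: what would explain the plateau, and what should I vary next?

The obvious reading is that shear aligns the fibres until, at about 7.0 mL/min, it has done what it can in this ink and geometry. Mean channel speeds are roughly 20, 30 and 40 mm/s, giving nominal wall shear rates of about 300 to 550 per second. A crosslinked, shear-thinning ink tends to move with a plug-like core, so extra flow mostly shears material near the walls that is already aligned. The plateau need not mean perfect alignment.

Relaxation after extrusion could undo that reading if it erased the extra order gained at 9.0 mL/min. That would need fibres free to rotate before imaging, but imine crosslinks and gelatin setting at room temperature should restrain them, and all three rates share the same ink and handling. Thickness is normalised, and the near-zero cast gel ties the signal to extrusion.

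Saturation of flow-induced alignment remains the best explanation. I'll use 7.0 mL/min and next vary channel taper or width, to add stretching and bring more of the core into alignment.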